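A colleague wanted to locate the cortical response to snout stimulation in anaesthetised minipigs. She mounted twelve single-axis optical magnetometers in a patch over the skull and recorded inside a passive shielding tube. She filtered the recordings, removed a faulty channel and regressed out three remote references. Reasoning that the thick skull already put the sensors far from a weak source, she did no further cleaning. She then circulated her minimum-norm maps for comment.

The maps need one more check. Minimal cleaning preserves amplitude, but a passive tube can leave enough interference after regression to move the apparent source. First-order homogeneous field correction may improve matters even if it sacrifices half the response.

She should stack the eleven unit sensing directions into an 11 × 3 matrix N and calculate M = I − N pinv(N). She should then apply M to the regressed data and lead field, estimate fresh covariances, and invert at rank eight.

The deciding quantity is SNR, defined as |peak mean − baseline mean| / baseline standard deviation, with windows suited to the pig response. She should calculate it at sensors and sources for both pipelines on matching trials. Correction should stay if SNR improves across animals and the maximum falls in plausible, well-sensed somatosensory cortex.

Support comes from limited human work and may not transfer. In particular, a flat patch seeing one field lobe could lose too much. Comparing ‖Ml‖/‖l‖, for the target lead field l, with the fraction of baseline noise retained will expose that risk.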